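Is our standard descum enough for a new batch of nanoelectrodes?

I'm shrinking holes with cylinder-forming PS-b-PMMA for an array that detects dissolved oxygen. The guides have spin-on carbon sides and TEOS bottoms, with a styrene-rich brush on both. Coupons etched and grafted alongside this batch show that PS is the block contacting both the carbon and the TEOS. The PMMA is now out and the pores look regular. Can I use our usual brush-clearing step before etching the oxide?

Yes, go ahead. The case to worry about is a brush that makes the sides favor PS but leaves the oxide favoring PMMA. A PMMA layer then forms underneath, with a deep PS plug between it and the cylinder. Your own TEOS coupon favors PS, so that driving force is missing.

Use directional oxygen for the brush thickness divided by your in-hole rate, with the usual overetch, and then transfer. Only modeling supports the expectation of minimal residue on such floors, so keep your routine check of the stripped oxide.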